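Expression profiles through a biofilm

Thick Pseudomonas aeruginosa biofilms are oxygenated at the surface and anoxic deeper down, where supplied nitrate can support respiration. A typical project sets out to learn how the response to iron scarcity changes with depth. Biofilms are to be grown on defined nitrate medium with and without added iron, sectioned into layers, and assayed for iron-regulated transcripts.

A treatment that works at the surface may fail in the interior. In anaerobic liquid culture on nitrate, at least one strain barely grows without added iron, yet shows little induction of PrrF or pvdS. The same strain induces both strongly, and grows better, when the metal-binding protein calprotectin is added to replete medium. This pattern has not held in all laboratories, and whether it extends to biofilms must be tested. A quiet deep layer therefore cannot be assumed incapable of responding.

Begin with triplicate anaerobic liquid cultures from one preculture. Compare PrrF after 8 h at 37°C with 5 µM iron, with none added, and with 5 µM iron plus 10 µM human calprotectin heterodimer, keeping calcium at 1 mM. Repeat the comparison in a few biofilms, scoring PrrF, feoB and phuR against replete layers of matching depth, since the protein may penetrate unevenly. Avoid pyoverdine fluorescence, which can be undetectable in responding anaerobic cells. Attribute calprotectin effects to iron when 5 µM heme reverses them, a control unsuitable for phuR and other heme-regulated genes.

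Build the map with omission if it strongly induces PrrF at every depth. If only calprotectin activates the interior, build it with calprotectin.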